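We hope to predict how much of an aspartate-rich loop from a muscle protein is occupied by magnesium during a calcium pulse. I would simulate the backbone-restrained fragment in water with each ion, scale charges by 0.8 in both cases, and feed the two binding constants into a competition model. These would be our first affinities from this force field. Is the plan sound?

Most people would check convergence and go straight to occupancies, but convergence leaves force-field error intact. With acetate, 0.8 can underbind calcium by about 3 kJ/mol, skewing the affinity ratio roughly threefold toward magnesium. Your loop risks the same.

First compare each ion's acetate affinity with experiment, using your settings and matching bound-state definitions. Adjust whichever misses, trying 0.85 for weak calcium binding. Scale the fragment by each ion's factor, keeping the box neutral. Improved accuracy in proteins is unproven, so report occupancies under both original and adjusted parameters, beside the acetate baseline.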